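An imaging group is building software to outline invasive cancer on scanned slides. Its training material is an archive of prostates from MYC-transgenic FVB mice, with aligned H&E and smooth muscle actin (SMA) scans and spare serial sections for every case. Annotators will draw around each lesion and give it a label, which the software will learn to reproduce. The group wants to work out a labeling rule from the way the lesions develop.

In these prostates, smooth muscle disappears earlier than basal cells. That order yields three broad states: both layers present, basal cells without muscle, and neither layer present. Pre-invasive cribriform lesions often occupy the middle state.

SMA looks the same in the second and third states. Software trained to equate missing SMA with cancer will therefore learn to overcall it. Separating those states requires keratin 5 or p63 on an adjacent section.

A negative stain could also reflect technical failure or a cut that missed sparse cells. It counts only if benign glands are positive and another level agrees. Since invasion also means entering surrounding tissue, the rule becomes:

Unequivocal carcinoma = infiltration of stroma or fat AND confirmed, complete basal cell loss.

Small buds leaving cribriform glands may retain basal cells, so they need their own label, apparent microinvasion, with basal status attached. Their nuclei are less atypical than those of prostatic intraepithelial neoplasia, so nuclear severity cannot be a condition.

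The rule's error rate is unmeasured. Label a trial batch with and without basal staining, examine the disagreements, and then fix the annotation instructions.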